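A caliper reading of 100 mm³ on a mouse's cheek looks like proof of a tumor, yet there may be almost none. The jaws also span the muscle in which small tumors lie, and repeating the measurement repeats the error.

Likewise, a polymer's carbon can vanish from solution in a sewage sludge test without microbes consuming it, probably because fragments stick to sludge or glass. Oxygen uptake gives a lower, more direct estimate. Each headline number includes something besides its target.

**Exercise**

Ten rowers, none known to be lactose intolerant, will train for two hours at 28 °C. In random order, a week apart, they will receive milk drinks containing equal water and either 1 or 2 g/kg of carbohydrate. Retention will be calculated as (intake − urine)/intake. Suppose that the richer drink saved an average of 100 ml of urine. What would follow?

**Solution**

Whatever fails to appear in one place is being assigned to another, which inflates the estimate whenever a third destination exists. Stool water corresponds to the cheek muscle, or to the carbon that disappears uneaten. Retention is overstated, probably more for the richer drink, which could be declared superior without being so.

No hydration advantage follows yet. Concentrated milk can be malabsorbed after hard exercise, even by apparently tolerant people, raising stool losses enough to erase or overturn the saving. Just two extra 700 g loose stools among ten rowers would remove about 120 ml per head. Collect and weigh stool separately for both drinks, dry samples to find their water content, and deduct it. Enter zero for no bowel movement, and show each rower's paired results.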